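Can a mill grind worse by running faster? When dried root is pulverised in liquid nitrogen by a magnetically driven impactor, the top rate can leave coarser powder than a moderate one. Possibly the field reverses before each stroke is complete. As in many processes, the setting that produces the most activity need not produce the best result.

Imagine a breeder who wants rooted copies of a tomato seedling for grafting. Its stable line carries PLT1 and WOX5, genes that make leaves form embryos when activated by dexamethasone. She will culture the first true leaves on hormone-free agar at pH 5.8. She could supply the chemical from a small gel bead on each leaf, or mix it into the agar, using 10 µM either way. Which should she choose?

The matching concentrations hide a large difference in how hard the tissue is pushed. Wherever output has an optimum, the more forceful option may lie beyond it. A whole plate of inducer corresponds to the mill's top rate, the embryos started to the blows struck, and finished plants to fine powder.

Mills and leaves share no mechanism, so the rest has to come from knowledge of tomato. Dosed agar yields a carpet of embryo-like globules that develop no further. They may compete, or the genes may be too active. The breeder would have an impressive dish and nothing to graft.

She should choose the bead, which gives fewer embryos, but ones capable of becoming plants. The evidence is qualitative, and the benefit could come from either the smaller area or the smaller total dose. To make beads, drip 10 µl portions of sterile 1.6% alginate into 1% calcium chloride. Soak them for over an hour in culture medium, then again in medium with 10 µM dexamethasone. Place one on top of each leaf, over inducer-free agar, and move embryos to plain medium once they show seed leaves.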